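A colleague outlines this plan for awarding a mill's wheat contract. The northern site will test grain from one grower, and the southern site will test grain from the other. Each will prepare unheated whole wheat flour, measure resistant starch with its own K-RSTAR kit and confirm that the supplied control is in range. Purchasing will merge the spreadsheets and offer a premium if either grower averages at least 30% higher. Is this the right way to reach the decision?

Review: Send both growers' samples to one site and assay them with a single recorded lot of pancreatic α-amylase. As drafted, the plan could pay a premium for a difference between enzyme bottles. Lot alone can produce a twofold change in the reading for uncooked wheat wholemeal, far beyond the 30% threshold. Matching activity labels and in-range controls do not exclude this, since the controls and even purified high-amylose bread wheat starch can remain essentially unaffected.

Set aside enough enzyme for the entire tender, and add a reference wholemeal to every run.

If the sites must use different lots, first bring both lots to one bench. Test a well-mixed flour from each grower and one kit control, in triplicate, under otherwise identical conditions. Movement in a flour alone means the control is missing a lot effect. Movement in the control too points to general enzyme strength or preparation. Merge the spreadsheets only if the flours and control all agree between lots. Otherwise, award the contract on a joint reassay with one lot.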